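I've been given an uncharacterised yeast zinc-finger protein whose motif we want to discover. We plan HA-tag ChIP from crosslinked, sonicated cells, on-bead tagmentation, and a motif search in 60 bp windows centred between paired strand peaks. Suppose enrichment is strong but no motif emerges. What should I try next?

Those narrow windows rely on ends that were generated after the pull-down. Breaks made beforehand have to flank whatever was pulled on, whereas breaks made afterwards can both lie to one side of it.

Tn5 supplies my later breaks, and probably holds the resulting pieces on the beads. Strands become mixed and inserts skew long, so my windows could miss a real motif, and I might wrongly decide that the protein binds indirectly. More Tn5 would help little, and correcting for its 9 bp duplication cannot separate the strands.

For the existing reads, I'd search wider windows around fragment-coverage summits. But tagmentation locates sites less precisely than ligation, so the next experiment should keep the sonicated ends. I would shear short, elute, reverse crosslinks, purify, end-repair, A-tail and ligate adapters. After confirming forward-left and reverse-right lobes at strong peaks, I'd repeat the search around their midpoints.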